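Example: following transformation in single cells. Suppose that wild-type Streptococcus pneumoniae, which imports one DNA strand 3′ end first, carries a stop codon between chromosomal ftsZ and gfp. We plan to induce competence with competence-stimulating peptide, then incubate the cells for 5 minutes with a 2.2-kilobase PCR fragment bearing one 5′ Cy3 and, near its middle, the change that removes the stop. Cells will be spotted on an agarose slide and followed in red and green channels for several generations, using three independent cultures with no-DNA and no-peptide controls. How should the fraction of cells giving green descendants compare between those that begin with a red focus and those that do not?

Cells that begin with a red focus should give green descendants considerably more often than cells without one. A focus marks a cell that has bound donor DNA, and binding is the first step towards importing a strand, removing the stop by recombination and making FtsZ-GFP.

Could the bulky dye block import? The labelled strand enters 3′ end first, so its Cy3 reaches the channel last, roughly 1.1 kilobases behind the corrective change. Even if the dye stalled there, the change and ample flanking homology would already be inside. The complementary strand carries no dye at all, so the label should have little effect on transformation.

The association will not be perfect. Some bound DNA will never be integrated, and mismatch repair can remove the change, so some red cells will fail to give green descendants. A few cells without a focus will succeed because their DNA was too faint to see or had already been processed. The no-DNA and no-peptide controls should give essentially no green lineages.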